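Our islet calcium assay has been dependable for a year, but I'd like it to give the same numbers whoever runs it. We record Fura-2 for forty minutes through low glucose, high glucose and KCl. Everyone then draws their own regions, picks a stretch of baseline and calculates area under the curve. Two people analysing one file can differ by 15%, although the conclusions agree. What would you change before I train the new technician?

I'd leave the assay alone and replace the analysis choices with fixed rules in one locked template or script. Start with the baseline, since that's the likeliest source of your 15%: a small offset gets multiplied across the whole integration period. To confirm, have two people analyse the same exported traces. Whatever disagreement remains comes from the baseline and calculation, and whatever disappears came from the regions.

Define baseline as the mean ratio over a fixed window, such as the last three minutes of low glucose. Take the timing from the logged solution switches plus a measured perfusion delay, so nobody judges onset by eye. Integrate above that baseline over fixed windows, separately for high glucose and KCl, and state that dips below baseline count as negative. Dividing by window length gives a mean ratio increase that is easier to compare. I'd report KCl separately, as normalising to it adds its variability and can hide real differences.

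Check old baselines for a slope too, since the 340 and 380 signals can fade unequally. If the drift over forty minutes is negligible beside your smallest response, ignore it. Otherwise, have the script first fit an exponential, D(t), to the quiet initial low glucose period and multiply the trace by D(0)/D(t). Leave out the final frames, where calcium may still be elevated. That long an extrapolation is uncertain, so test it on a run kept in low glucose.

For regions, use one per whole islet, drawn on an average of the baseline frames with the two wavelengths summed, before anyone sees the response. A Fiji macro with a fixed thresholding method is the most reproducible option, though hand outlines following an illustrated rule are fine if islets often touch. Specify the background region too, subtract it at each wavelength before ratioing, and save the regions with the data. Write down the exclusions, such as movement out of the region or no KCl response, with numerical cutoffs taken from your past year's recordings.

Before training, have two people independently run about ten old files, including a few awkward ones. Agreement within 5% is a reasonable target, and you can check that your earlier conclusions hold. Those files then become the technician's practice set, with reference answers to match before analysing new data. Date the new procedure, and reanalyse any ongoing study in full so that no figure mixes the two methods.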